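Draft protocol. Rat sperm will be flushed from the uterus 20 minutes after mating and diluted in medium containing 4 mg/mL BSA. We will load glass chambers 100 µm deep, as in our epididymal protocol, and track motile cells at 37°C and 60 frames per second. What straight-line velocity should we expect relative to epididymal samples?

Comments. The protocol keeps its protection against sticking while changing where the cells come from. A blocker that suits cells in one state may fail once other fluids have bathed them, and a cell that wriggles while anchored can be logged as a slow swimmer.

Here the blocker is albumin and the new exposure is ejaculation. If heads attach, your velocities will read low, suggesting wrongly that ejaculation slows sperm. For rats this is only a suspicion. In mice, however, about three quarters of fresh ejaculated sperm stick to glass despite BSA, against under a tenth of epididymal sperm, probably because accessory gland secretions alter their surface. Free swimming has to be measured on a surface validated with the fresh ejaculate itself.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose, drain and dry.
2. Assemble with the films inward, rehydrate with medium at 37°C and drain.
3. Divide a fresh uterine flush between coated and bare chambers, and count fixed heads with beating tails.
4. Accept a surface if about 10% or fewer attach and beating is unimpaired.
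5. Calculate velocity from unattached tracks, and report each male's attached fraction.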